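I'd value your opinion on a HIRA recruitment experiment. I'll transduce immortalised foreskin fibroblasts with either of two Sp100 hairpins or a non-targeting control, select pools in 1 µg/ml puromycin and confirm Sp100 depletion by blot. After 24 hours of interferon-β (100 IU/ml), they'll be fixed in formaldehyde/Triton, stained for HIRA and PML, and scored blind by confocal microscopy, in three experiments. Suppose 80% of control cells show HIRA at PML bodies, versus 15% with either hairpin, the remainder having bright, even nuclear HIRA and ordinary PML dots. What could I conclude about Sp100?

Your score responds to HIRA being concentrated at PML bodies above the surrounding nucleoplasm, so it could fall if HIRA itself were lost or if the bodies fell apart. A hairpin might lower HIRA or displace it, but to take positive cells from 80% to 15% that way, I'd expect dim or mislocalised staining. Your negative cells instead have bright, even nuclear HIRA, which is its normal resting pattern, and ordinary PML dots. Both the protein and its destination are present and detectable. The diffuse signal also shows that the formaldehyde/Triton step hasn't simply washed HIRA out.

An off-target effect on the interferon response could also leave HIRA diffuse. However, two different hairpin sequences would have to cause it to the same degree, which is much less likely than an effect of their shared, blot-confirmed target. The control has been through the same transduction, selection and interferon treatment and recruits well. If Sp100 were dispensable, both depleted pools should likewise sit near 80%.

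You could conclude that Sp100 is required for efficient accumulation of HIRA at PML bodies in interferon-β-treated fibroblasts, and that the defect isn't explained by gross loss of nuclear HIRA or of the bodies themselves. The remaining 15% is compatible with uneven knockdown in selected pools, especially as interferon induces Sp100, so it needn't imply a second pathway. The experiment doesn't establish direct binding or identify the responsible isoform, but the requirement for Sp100 is well supported as it stands.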